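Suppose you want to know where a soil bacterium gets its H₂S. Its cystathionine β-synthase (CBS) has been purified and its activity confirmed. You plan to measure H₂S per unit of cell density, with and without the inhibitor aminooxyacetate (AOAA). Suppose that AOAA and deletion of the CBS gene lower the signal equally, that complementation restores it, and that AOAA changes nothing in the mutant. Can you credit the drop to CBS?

Yes, and let us see why. You should be wary when CBS is merely inferred from sequence. In *Shewanella oneidensis*, whose lookalikes are annotated as cysteine synthases, 50 μM AOAA actually raises H₂S in aerobic LB cultures, and you need mutants to interpret such a response. But look at what we have here. The enzyme is confirmed, its loss matches the drug, and putting it back restores the gas. Above all, the drug does nothing once the gene is gone, so its effect depends on that gene. Attribute the drop to CBS.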